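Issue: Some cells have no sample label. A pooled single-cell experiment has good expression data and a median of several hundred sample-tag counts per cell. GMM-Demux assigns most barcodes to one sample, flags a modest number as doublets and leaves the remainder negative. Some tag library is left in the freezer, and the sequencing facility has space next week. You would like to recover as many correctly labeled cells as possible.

Resequencing is the customary fix, but it can shrink the usable set. Negatives may fall while GMM-Demux, like HTODemux, relabels more genuine singlets as doublets. Once you have around 100 counts per cell, further reads mainly help noisy libraries.

Try demux_tags from CellBouncer, or deMULTIplex2, on the existing counts first. Judge the output against D × (1 − Σp²), the expected fraction of mixed-sample doublets. Here p is each sample's proportion, and D is roughly 0.8% per 1,000 recovered cells on standard 10x chips, halved for high-throughput chips.

Be wary of a result far below that figure, or one with many cells still unlabeled. Doublets can slip through hashSolo, or through hashedDrops with a reduced confidence threshold. At its defaults, hashedDrops can withhold labels from good cells.

The best depth is poorly established and may differ between lipid and antibody tags. To find yours, run two callers on fixed barcodes using all reads and triplicate subsamples spanning 0.1% to 50%. Treat doublets rising beyond expectation as probable errors, confirm with genotypes where possible, and retest if you do resequence.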